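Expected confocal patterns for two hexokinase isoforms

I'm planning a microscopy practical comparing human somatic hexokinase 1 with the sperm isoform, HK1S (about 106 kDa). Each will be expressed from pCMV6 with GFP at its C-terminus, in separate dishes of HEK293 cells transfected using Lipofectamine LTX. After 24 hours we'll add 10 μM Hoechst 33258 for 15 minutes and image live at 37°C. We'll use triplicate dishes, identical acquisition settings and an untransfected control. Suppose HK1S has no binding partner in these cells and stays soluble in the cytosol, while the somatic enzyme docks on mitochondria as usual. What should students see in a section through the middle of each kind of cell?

Students should see two clearly different patterns. Somatic HK1 will appear as bright green threads, rods and dots against a dimmer cytoplasm, often crowded around the blue nucleus. HK1S will give a smooth green fill out to the cell edge, with small dark gaps where organelles displace the cytosol. Its nucleus should show little green, because the fusion is roughly 133 kDa, too large to enter readily through nuclear pores without an import signal.

Could GFP itself draw either protein to membranes or organelles and create a misleading pattern? It would need some targeting activity of its own, and ordinary GFP has none: expressed alone, it spreads through the cytosol and nucleus. Its weak tendency to dimerise matters mainly when it is fused to proteins already crowded in a membrane, and would not carry a soluble enzyme to mitochondria. Both isoforms also have the same tag in the same position, so any pull from GFP would be shared. At the C-terminus, it leaves free the N-terminal segment that anchors somatic HK1 to the outer mitochondrial membrane.

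The difference can therefore be read as belonging to the hexokinases. Moderately bright cells will show it best, and untransfected cells will show blue nuclei with only faint green autofluorescence. Expect a mitochondrial network for somatic HK1 and an even cytoplasmic glow for HK1S, each surrounding a nucleus that is dark in the green channel.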